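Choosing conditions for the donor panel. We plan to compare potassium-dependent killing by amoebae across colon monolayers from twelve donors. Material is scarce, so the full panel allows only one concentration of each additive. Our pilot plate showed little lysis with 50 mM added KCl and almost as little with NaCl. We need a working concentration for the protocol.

1. Titrate before choosing, because 50 mM sodium or choline can protect enough to conceal potassium selectivity. Test KCl, NaCl and choline chloride in doublings from 1.5 to about 50 mM added.
2. Include half-molarity potassium sulfate, since matching potency per potassium argues against a chloride effect.
3. Fit half-inhibitory concentrations (IC50s). Reliably higher control values support selectivity.
4. If curve shapes match, use √(KCl IC50 × strongest control's IC50), where separation is greatest. Keep both controls in the panel, because their potency can vary between cells.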